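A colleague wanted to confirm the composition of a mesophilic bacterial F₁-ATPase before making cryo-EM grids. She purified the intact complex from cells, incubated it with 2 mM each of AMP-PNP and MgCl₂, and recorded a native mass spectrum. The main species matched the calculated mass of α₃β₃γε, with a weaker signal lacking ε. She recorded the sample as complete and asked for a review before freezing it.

Her assignment is sound. AMP-PNP is a concern when rings must be built from separate subunits, where it can leave complexes one αβ pair short. Findings on that are mixed across laboratories, so anyone reconstituting F₁ should check it against ATP and ADP. Her enzyme, however, was assembled in cells before it met the analogue, and the spectrum shows all three pairs. A comparison of assembly nucleotides would therefore add nothing. The weaker signal is unsurprising because ε detaches easily during measurement. She should freeze the grids as planned.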